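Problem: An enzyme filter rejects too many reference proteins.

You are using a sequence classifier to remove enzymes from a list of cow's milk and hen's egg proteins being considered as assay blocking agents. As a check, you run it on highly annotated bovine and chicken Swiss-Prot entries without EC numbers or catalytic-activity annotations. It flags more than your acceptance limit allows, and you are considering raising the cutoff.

Examine the references first. Well-annotated entries can record catalysis solely in other fields, so raising the cutoff could let real enzymes through.

Ignoring predictions, use names, families, Gene Ontology terms and cautions to class every reference as explicitly catalytic, probably catalytic, unresolved or supported as noncatalytic. Check for inhibitors, inactive homologs and noncatalytic subunits before believing names. Compare rejection rates across classes. Excess rejections in the catalytic classes implicate the labels, though annotations cannot prove activity. Judge the cutoff on the supported noncatalytic class, both alone and combined with unresolved entries.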